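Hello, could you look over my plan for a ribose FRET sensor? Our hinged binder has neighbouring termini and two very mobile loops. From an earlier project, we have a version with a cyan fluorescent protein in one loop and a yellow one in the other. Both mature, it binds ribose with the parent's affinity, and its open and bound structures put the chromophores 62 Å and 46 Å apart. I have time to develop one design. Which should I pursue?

Most people would start with the loops that move most, and here you should do just that. Terminal fusions screened with circular permutants are the better first bet when two bulky insertions might prevent folding or closure. Your construct already carries both, binds normally and closes, so that concern does not apply.

Keep the loop design, whose distance change spans a typical Förster radius of about 50 Å. Excite the donor, record spectra across a ribose titration, and check that the two peaks move reversibly in opposite directions. Then calibrate their ratio under your working conditions.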